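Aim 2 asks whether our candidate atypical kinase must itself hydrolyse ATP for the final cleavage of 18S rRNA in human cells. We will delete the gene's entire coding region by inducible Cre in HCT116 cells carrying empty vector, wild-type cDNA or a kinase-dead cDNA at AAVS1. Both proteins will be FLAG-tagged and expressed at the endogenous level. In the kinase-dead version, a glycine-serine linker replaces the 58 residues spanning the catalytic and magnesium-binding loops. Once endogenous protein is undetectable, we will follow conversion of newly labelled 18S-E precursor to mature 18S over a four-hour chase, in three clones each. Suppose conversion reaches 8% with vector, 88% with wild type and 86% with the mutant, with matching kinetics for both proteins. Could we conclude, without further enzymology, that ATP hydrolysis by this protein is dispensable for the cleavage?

The main way a kinase-dead rescue misleads is that the mutant retains some activity. A single substitution can leave enough turnover to support a step that is not rate limiting. Here, however, the catalytic and magnesium-binding loops have been removed altogether, taking away the residues that position the metal and carry out the chemistry. Meaningful hydrolysis by that site is not credible, and an ATPase assay would add little. So large a replacement might have disrupted folding, but that would complicate a failure to rescue, and this mutant rescues.

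Residual endogenous protein is the next candidate, since undetectable does not mean absent. Yet the vector cells undergo the same deletion and reach only 8%, so any remainder cannot by itself explain 86%. Removing the entire coding region also excludes a truncated active product. For the mutant to act by assisting traces of wild-type protein, those traces would have to sustain normal kinetics in all three clones, which is a strained explanation.

Excess mutant protein might bypass a normal requirement, but expression is at the endogenous level from the same locus as the wild type. A late endpoint might conceal slower cleavage, but the time courses match. Old 18S cannot account for the signal because only newly labelled RNA is followed, and the appearance of mature product distinguishes processing from precursor decay. Another ATPase could contribute to the step, but that is compatible with a claim confined to this protein.

The conclusion can therefore be drawn with high confidence and without further enzymology. In HCT116 cells under these conditions, the protein is required for efficient conversion of 18S-E to mature 18S, while its own ATP hydrolysis is dispensable.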